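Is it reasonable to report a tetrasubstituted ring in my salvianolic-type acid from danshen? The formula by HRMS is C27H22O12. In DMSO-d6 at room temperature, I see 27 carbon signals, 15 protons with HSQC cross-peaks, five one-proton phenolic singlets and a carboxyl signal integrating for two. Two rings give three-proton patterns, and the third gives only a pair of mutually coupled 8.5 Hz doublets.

Yes, go ahead. These acids can look too substituted when aromatic or oxymethine signals broaden out of view in DMSO-d6, leaving the observed atoms short of the formula. That would call for a recount with a little D2O and perhaps warm HSQC and HMBC. However, your 15 C–H and seven measured exchangeable protons supply all 22 hydrogens, and every carbon is visible. Nothing is hidden, so those experiments are unnecessary. Report the third ring as tetrasubstituted with two adjacent protons, and position its substituents by HMBC as usual.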